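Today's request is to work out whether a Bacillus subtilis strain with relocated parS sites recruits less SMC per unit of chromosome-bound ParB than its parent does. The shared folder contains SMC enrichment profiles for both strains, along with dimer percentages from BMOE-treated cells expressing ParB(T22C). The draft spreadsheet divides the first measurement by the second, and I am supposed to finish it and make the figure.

Those percentages arise when BMOE catches a gate that is closed at that moment. In normally hydrolysing cells, much of the ParB at parS is apparently open, so the dimer stays near background and I would be dividing by noise. E78Q would not help, because it closes largely without parS. I need a new denominator from anti-ParB ChIP-seq on both hydrolysis-proficient strains. I will scale to a spike-in, subtract a baseline from cells lacking parS and integrate entire enriched regions. Only then can I compare SMC recruitment per unit of relative ParB occupancy.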